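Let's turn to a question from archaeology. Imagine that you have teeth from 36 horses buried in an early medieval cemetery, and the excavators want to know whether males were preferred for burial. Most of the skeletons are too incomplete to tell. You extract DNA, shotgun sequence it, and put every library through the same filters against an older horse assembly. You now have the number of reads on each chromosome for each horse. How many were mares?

A mare has two X chromosomes and a male has one, so we measure X against the autosomes. Divide every read count by its chromosome's length. Then divide the X figure by each of the horse's 31 autosomal figures. We call the average of those ratios Rx. For its standard error, divide their standard deviation by the square root of 31.

Now, theory says 1.0 and 0.5, and a script written for humans will demand an interval above 0.80 or below 0.60. But real values can run low in both sexes, possibly because the reference is incomplete. Even a modern, deeply sequenced ewe comes out around three quarters on the sheep reference Oar_v4.0. If that happens to your horses, the script finds the males, sets the mares aside, and hands you a burial custom that never existed. More sequencing won't rescue you.

So here is the part to remember. Plot every horse before you choose a threshold. Look for two distinct humps, then locate them by k-means with k set to two. The upper hump is your mares, even well below 1.0. Draw two lines in the empty stretch, one beneath the mares and one above the males, keeping some ground between them. Give each horse an interval of Rx plus or minus 1.96 standard errors. Wholly above the top line means XX, wholly below the bottom line means XY, and anything else stays undetermined. For Oar_v4.0 the provisional lines are 0.65 and 0.50, but ancient horses need their own.

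Then check yourself. Is the upper centre about twice the lower? Do the more complete skeletons agree? Does any horse fall outside both humps, so that you should consider mixed DNA or a chromosomal abnormality? And if you see just one hump, which this cemetery might really give you, bring in comparable controls of known sex. K-means will return two groups even when every horse is male.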